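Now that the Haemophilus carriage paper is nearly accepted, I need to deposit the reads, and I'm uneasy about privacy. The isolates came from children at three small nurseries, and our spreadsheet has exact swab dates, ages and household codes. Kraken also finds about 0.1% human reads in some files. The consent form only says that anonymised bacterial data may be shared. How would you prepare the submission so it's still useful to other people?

I'd deposit human-depleted reads openly in ENA or SRA, with minimal metadata. Run every file through Hostile, or map against T2T-CHM13 and drop pairs where either mate aligns, then recheck with Kraken before uploading.

Give each isolate a fresh random ID, and list only species, year, country, body site, carriage status, typing and susceptibility results, and sequencing methods. Check filenames and read headers for old identifiers.

Withhold exact dates, ages, and nursery and household codes, which together could identify a child, and check that the paper's figures and supplements don't reveal them. Have your ethics committee or data protection officer confirm the plan, including whether the consent allows sharing finer detail under an access agreement. Meanwhile, register the project so the journal has its accession.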